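Can waiting longer make a real difference look smaller?

In yeast, silenced chromatin strongly blocks a newly induced polymerase at two hours. Under continuous induction, transcripts leak through, possibly because the enzyme exploits brief openings over generations, and the protection looks feeble.

In human blood cell cultures, low oxygen reduces natural killer cells' interferon response on day three. By day seven the difference has reversed, probably because the control cells divide and lose output. In both cases, the cultures keep changing after the contrast appears.

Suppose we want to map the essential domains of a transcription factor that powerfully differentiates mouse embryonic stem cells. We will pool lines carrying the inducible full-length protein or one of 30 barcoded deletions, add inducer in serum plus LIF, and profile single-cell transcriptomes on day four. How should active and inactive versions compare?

One late reading is being used to judge a triggered response, which gives growth and turnover time to erase the early contrast.

| Case | Early contrast | What erodes it |
|---|---|---|
| Yeast | Blocked transcription | Leakage |
| Killer cells | Reduced interferon | Declining controls |
| Deletion pool | Active versions differentiate cells | Slower division and death |

Inactive deletions should be plentiful and active versions scarce. Even the full-length protein may lack enough cells to score, leaving no benchmark for the domains. Here the responders themselves are lost, so rescaling expression against controls cannot recover them.

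Potent factors change the transcriptome within 12–24 hours, and their cells then dwindle. Harvest at about 24 hours. Confirm that choice by inducing the full-length line separately, measuring markers, cell counts and death at 12, 24, 48 and 72 hours, and taking the earliest clear response.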